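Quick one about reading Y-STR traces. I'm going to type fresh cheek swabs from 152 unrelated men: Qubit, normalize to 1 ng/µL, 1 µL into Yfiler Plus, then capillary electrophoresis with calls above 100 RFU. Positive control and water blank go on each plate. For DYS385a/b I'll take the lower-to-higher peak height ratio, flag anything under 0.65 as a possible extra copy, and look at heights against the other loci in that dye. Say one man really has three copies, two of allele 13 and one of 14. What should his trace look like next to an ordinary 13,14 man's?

You should see the same two peaks in both men, but with a different balance. The ordinary man's 13 and 14 will be similar in height, while the three-copy man's 13 will be about twice his 14, giving a ratio near 0.5.

That reading would fail if the kit favoured one allele enough to mimic an extra copy. However, both alleles are amplified by the same primer pair, carry the same dye and differ by only four bases, so there is very little for the chemistry to discriminate between. One nanogram of fresh DNA is roughly 150 cells' worth, which keeps random imbalance modest. Stutter from 14 adds perhaps a tenth of its height to the 13 peak in both men, putting the ordinary ratio at roughly 0.8–0.9 and the three-copy ratio just under 0.5.

So the dosage reading holds. Relative to the other loci in that dye, his 14 will be the usual height and his 13 about double, and your 0.65 cutoff should flag him.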